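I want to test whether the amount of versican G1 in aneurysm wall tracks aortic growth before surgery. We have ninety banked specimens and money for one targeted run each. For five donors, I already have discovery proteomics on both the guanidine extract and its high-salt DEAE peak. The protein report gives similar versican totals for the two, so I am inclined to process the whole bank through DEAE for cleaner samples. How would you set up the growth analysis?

The usual route is to assay the cleaner fraction and regress on growth, but that would mostly measure G1 still attached to glycosaminoglycans. Cleaved G1, including versikine, elutes earlier. A heavily proteolysed wall could therefore appear poor in G1 while holding plenty, which would distort your correlation. Similar protein totals offer no reassurance, because falling G1 and rising G3 can cancel.

Start with your five pairs. Sum peptide intensities in 50-residue bins and plot log2(high-salt peak/extract) along the versican domain map. Expect negative values over G1 and possibly positive ones over G3. Proteoglycans as a class gain only about threefold, and background removal is unlikely to repay the G1 loss. The evidence for this pattern is limited, so check your candidate peptides individually and blot the extract, early peak and late peak for versikine.

If that confirms the loss, spend the ninety runs on unfractionated extracts. Deglycosylate and trypsinise them identically, load equal peptide amounts, and relate those G1 values to growth rate. Describe the variable as total extractable G1, and keep any G3 measurements separate.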